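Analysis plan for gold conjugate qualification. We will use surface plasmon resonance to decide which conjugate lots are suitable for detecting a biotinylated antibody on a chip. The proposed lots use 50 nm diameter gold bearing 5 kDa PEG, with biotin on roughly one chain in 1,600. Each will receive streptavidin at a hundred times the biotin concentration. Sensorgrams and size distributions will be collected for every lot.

The primary outcome will be target capture. Size will serve only to flag aggregation, as it does not separate active from weak conjugates. Comparing the proposed lots only with each other is also inadequate, because this formulation binds about tenfold more slowly than one with shorter background PEG, despite the excess protein.

We will therefore add a formulation containing 3 kDa background and 5 kDa biotin thiol-PEG at 1575:1. Both formulations will be loaded for the same duration at 170 nM and 1.7 μM streptavidin, washed, and adjusted to equal particle counts.

For each, net capture equals the initial slope in the antibody channel minus that in a blocked channel. Antibody density will be low enough to keep binding well short of the transport limit.

A several-fold improvement from either change will be reported as underperformance of the original, without assigning a mechanism. Uniformly strong capture will retain the original, while uniformly weak capture will trigger troubleshooting of coating and assay. Where both changes help, we will adopt the 3 kDa background.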